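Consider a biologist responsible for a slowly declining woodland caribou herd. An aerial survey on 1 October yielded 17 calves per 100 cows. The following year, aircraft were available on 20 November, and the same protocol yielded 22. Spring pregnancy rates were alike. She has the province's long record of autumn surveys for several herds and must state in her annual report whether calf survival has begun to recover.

An aerial ratio is built from whichever groups the crew finds. If cows with calves stay apart longer than other cows, early flights miss them disproportionately, and the ratio can rise through autumn despite continuing deaths. This explanation is untested, but the possibility of a rise means that November cannot be treated as the stricter test.

The biologist should fit ratio = intercept + b × day of year + c × year to the provincial record, with a random intercept for herd, after confirming that dates have not simply advanced with the years. She should fit periods of decline separately, since their slope may be slight, whereas growing herds can gain roughly ten calves per 100 cows a month.

Taking 1 October as the reference, her second ratio becomes 22 − 50b. She must repeat the calculation at both confidence limits even if b is nonsignificant, because a daily slope of only 0.1 would remove the entire increase. Unless the difference survives both this uncertainty and sampling error, she should report that recovery is not established.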